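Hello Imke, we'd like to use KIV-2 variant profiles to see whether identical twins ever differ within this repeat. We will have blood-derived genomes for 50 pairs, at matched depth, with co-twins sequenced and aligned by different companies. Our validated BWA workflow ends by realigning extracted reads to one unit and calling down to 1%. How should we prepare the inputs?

Each member of a pair will have passed through a different sieve before you compare them. Two sieves can yield different contents from identical material, and treating the contents alike afterwards won't remove that difference.

Your sieves are the companies' genome alignments, which split reads between KIV-2 and its close neighbours. Stray reads admitted for one twin, or genuine reads withheld from the other, would look like a mutation private to one sibling.

That split survives realignment to one unit, even when both companies use supposedly equivalent aligners, so your validation wouldn't apply. Ask for raw FASTQ, or group each complete BAM by read name and convert it to paired FASTQ. Map every read from both twins to the whole genome with your validated BWA version, options and reference, and extract KIV-2 only from those new alignments.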